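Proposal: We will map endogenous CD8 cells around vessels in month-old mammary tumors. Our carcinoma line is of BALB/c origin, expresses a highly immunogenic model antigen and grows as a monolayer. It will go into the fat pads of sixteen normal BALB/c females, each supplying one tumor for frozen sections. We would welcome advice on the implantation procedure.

Review: Strain mismatch is the usual worry with a transplant, but line and hosts are both BALB/c. What remains is that a graft must establish while displaying a target for the very cells under study. Early attack can then remove specimens before they are ready, whereas a postponed attack can still develop, probably because the target remains.

I suspect that CD8 cells recognizing the added antigen will leave you with fewer than sixteen tumors. In a subcutaneous pancreatic model, a single 200 µg intraperitoneal dose of anti-CD8 at inoculation can secure tumors throughout a cohort, with abundant CD8 infiltrates expressing exhaustion markers by about three weeks.

That evidence does not cover the fat pad, so pilot the dose against an isotype control, comparing take, growth and infiltration. Check blood within a few days and then weekly, and section only after CD8 cells return. Any immunotherapy extension needs undepleted treated controls and CD103 staining, because restored counts do not guarantee normal treatment responses.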